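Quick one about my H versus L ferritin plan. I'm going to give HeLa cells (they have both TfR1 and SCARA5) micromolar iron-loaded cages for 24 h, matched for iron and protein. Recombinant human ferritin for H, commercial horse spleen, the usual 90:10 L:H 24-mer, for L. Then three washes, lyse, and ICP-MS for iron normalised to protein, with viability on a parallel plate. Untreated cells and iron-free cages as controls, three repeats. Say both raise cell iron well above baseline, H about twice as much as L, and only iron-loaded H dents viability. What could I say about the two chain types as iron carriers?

The first consideration is whether horse spleen ferritin fairly represents light chain. A 90:10 cage averages two or three heavy subunits, so most cages contain at least one and might engage TfR1. Efficient uptake by that route favours heavy-chain-rich cages, however, and horse spleen ferritin is a poor ligand for human TfR1, while its abundant light chains can use SCARA5. Micromolar dosing could allow some weak binding, but this would make the L preparation behave more like H. It would tend to narrow the twofold gap and would not create it.

The dose also matters. Micromolar cages probably saturate the receptors and add some fluid-phase uptake, so the result describes accumulation over 24 hours, with little information about affinity. Fluid-phase uptake should be similar for matched cages and would again narrow the gap. Residual surface-bound ferritin should be minor after three washes, compared with a day of repeated internalisation.

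The viability result needs slightly more care. The harmless iron-free cages argue against toxicity from the protein shell and implicate the iron cargo. Since H delivers twice as much iron, though, it may simply cross a toxic threshold that L does not reach. Faster iron release or greater toxicity per atom need not be invoked.

The straightforward reading therefore holds: both cages deliver iron to HeLa cells, and human H ferritin delivers about twice as much as L-rich horse spleen ferritin under these conditions, enough to cause iron-dependent loss of viability. This supports H as the more effective carrier here and L-rich ferritin as better tolerated at the same applied dose. The preparations should be named that way, since the exact ratio need not hold for pure human L chain. Assigning uptake to particular receptors would require blocking or knockdown, and claiming greater intrinsic toxicity would require comparison at equal cellular iron.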